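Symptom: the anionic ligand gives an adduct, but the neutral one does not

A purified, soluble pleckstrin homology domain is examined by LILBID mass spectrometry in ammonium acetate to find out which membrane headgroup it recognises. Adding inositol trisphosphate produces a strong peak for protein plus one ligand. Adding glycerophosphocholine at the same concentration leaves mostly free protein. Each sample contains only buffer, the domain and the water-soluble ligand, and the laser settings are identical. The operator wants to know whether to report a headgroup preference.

Neither ligand has acyl chains, and neither sample contains a nanodisc scaffold. Any binding therefore involves the headgroup itself, and a preference for the inositol phosphate is the natural reading.

Reasoning from charge goes wrong when LILBID breaks up nanodiscs and the question is how many lipids remain on the scaffold. In that setting, anionic and hydrogen-bonding headgroups give no advantage over phosphatidylcholine, perhaps because the protein lies against the tails, and chains and disc size need attention first. Neither variable exists in these samples, so continue with the standard binding checks.

1. Verify that the mass shift matches one ligand.
2. Titrate each compound at constant protein concentration and a fixed, gentle laser energy.
3. Calculate the bound fraction as complex peak area divided by the summed areas of free and bound protein.
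4. Look for saturation at one ligand, and run an unrelated protein to check for nonspecific attachment.

If binding saturates and the control stays largely free, report the preference. Use a solution measurement such as calorimetry if you also need a dependable affinity.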